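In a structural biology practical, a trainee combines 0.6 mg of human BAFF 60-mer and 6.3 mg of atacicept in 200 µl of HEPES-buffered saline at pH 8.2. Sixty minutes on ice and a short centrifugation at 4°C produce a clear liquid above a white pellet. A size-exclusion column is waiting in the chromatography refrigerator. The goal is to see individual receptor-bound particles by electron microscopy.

**What would loading the clear liquid give?**
It would give mostly unbound atacicept, because almost all the complex precipitates in the cold.

**Does the pellet prove irreversible crosslinking?**
It does not. This precipitate dissolves at room temperature into intact 60-mers coated with receptor. Warming a small portion tests that directly.

**What should the trainee do next?**
The trainee should keep the pellet, dissolve it in the same buffer at room temperature, and run it on a column equilibrated outside the refrigerator. The early fractions must stay unchilled, since cooling brings the precipitate back.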